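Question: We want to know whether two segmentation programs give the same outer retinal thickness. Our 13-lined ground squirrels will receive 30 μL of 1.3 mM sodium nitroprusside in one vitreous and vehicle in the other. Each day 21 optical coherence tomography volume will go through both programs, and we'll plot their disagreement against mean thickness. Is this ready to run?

Best answer: Drug and vehicle share an animal here, which misleads when one side is assumed healthy and used to size the other's injury. At your dose, nitroprusside can damage the opposite eye through an unexplained process, shrinking the difference between eyes.

But your comparison is between two readings of one file. A damaged vehicle eye presents the same retina to both programs, and just supplies another thickness at which to test their agreement. Nothing in your calculation requires it to be normal.

Go ahead as planned. Fix both programs' settings beforehand, use the same layer boundaries, and report the mean difference and limits of agreement, allowing for each animal contributing two eyes.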